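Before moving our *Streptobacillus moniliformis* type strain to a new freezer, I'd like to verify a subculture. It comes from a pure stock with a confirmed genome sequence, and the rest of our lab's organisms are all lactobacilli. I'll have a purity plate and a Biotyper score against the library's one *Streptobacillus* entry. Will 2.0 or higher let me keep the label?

It will. With unknown isolates, such a library can give a sister species an equally high score, and PCR can agree, so naming them takes 16S and a *groEL*, *recA* and *gyrB* tree. Experience varies among labs, so if you ever take in unknowns, check your system by sequencing several high scorers with a confirmed control.

Your stock is already sequenced, however, and you keep no sister species to confuse it with. Check the plate for purity, run the spot, and keep the label at 2.0 or higher.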